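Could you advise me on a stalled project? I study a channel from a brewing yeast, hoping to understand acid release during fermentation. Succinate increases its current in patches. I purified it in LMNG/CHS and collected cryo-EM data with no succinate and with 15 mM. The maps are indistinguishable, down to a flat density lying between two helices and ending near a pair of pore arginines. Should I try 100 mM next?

I would spend that session on protein that has never met cholesteryl hemisuccinate (CHS). Your additive carries a succinate group, so both samples may have the activator site occupied. Its sterol can wedge between helices and may favor a lipid-blocked pore. Because it accumulates in micelles, even 100 mM free succinate might lose.

1. Try fitting CHS into the flat density, and see whether its carboxylate reaches the arginines.
2. Make the decisive change by leaving CHS out of every buffer, including extraction. Hold everything else constant.
3. Freeze that preparation at both 0 and 15 mM succinate, so you can separate the ligand's effect from the additive's.
4. Sort each dataset equally thoroughly by pore and lateral lipid density, without symmetry. An unplugged minority could vanish in a consensus map.
5. Check any new ligand contacts by mutation and patch clamp.

I am extrapolating from competition inferred in one malate channel. For now, say only that you detected no change in CHS. If its removal makes no difference, pursue membranes and voltage.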